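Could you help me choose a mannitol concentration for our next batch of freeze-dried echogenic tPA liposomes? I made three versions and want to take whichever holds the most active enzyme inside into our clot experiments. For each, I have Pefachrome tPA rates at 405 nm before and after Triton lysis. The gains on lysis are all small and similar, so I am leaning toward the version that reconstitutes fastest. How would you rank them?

Enclosed tPA in freeze-dried echogenic liposomes can cleave small peptide substrates while the vesicles are still intact. Your lysis gains may therefore miss the very pool you want to rank. Rank by protection from PAI-1, a protein inhibitor that reaches only exposed enzyme.

1. Divide each version among four equal-volume tubes containing buffer (A), PAI-1 (B), 0.5% Triton (C), or both (D).
2. Allow five minutes with Triton, then five with active PAI-1 at two to four times the total molar tPA.
3. Dilute into the proportional range and measure blank-corrected initial slopes.
4. Calculate the enclosed percentage as **100 × B/A**, subtracting 100 × D/C for a conservative value.

Activity in B may resemble failed inhibition, but if it collapses in D, it is your measurement. Confirm that free tPA is almost fully inhibited and that extra PAI-1 leaves B unchanged.

Other labs' findings are mixed, so check each version after correcting C for Triton's effect on free tPA. If C clearly exceeds A, use 100 × [1 − (A − B)/C].

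Multiply each enclosed fraction by total activity per vial, and choose on that basis.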